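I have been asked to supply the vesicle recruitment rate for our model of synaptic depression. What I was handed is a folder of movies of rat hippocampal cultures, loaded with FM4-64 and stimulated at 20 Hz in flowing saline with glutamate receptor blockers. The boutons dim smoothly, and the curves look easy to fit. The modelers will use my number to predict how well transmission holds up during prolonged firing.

I need a fusion rate, but these movies show dye departure. The two match only if dye escapes before the membrane is retrieved. FM4-64 leaves membranes slowly, and flow removes only dissolved dye. If half stays behind per fusion, I will hand over about half the true rate, and the model will predict too much depression.

So I need new recordings with a scavenger. I will put 1 mM Advasep-7 in the wash and keep it flowing, with the blockers, through the baseline and every train, since fusion keeps exposing more dye.

Labs have had mixed results with this, so I will also load sister cultures with faster-dissociating FM2-10 and destain them in scavenger. If they destain faster, I must improve clearance first.

Then I can subtract the fluorescence left after a final 100 seconds at 20 Hz, normalize to baseline, and divide each 20-second window's rate of loss by its starting fluorescence. Because the readily releasable pool empties within seconds, that rate mainly reflects reserve recruitment, which is what the model needs.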